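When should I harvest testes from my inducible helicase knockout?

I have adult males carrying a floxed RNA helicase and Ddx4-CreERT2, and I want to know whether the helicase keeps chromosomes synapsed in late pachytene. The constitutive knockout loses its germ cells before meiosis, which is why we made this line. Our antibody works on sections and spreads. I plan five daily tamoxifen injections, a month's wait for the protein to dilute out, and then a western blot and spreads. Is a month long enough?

Best answer: A month is probably far too long. Spermatocytes can lose even an abundant protein within days, without dividing. If they then die and their deficient precursors arrest, the remaining pachytene cells will mostly be those that escaped deletion. Your spreads could look normal even if the helicase is essential. The germ cell loss in your constitutive knockout warns of a short window, so run a pilot.

1. Collect knockouts and tamoxifen-treated controls 0, 2, 4, 6 and 8 days after the last injection. If mice are scarce, keep the first three times.

2. Count late pachytene cells per tubule cross-section, staging with peanut agglutinin and identifying cells with SYCP3 and H1t. Add TUNEL to see where death occurs. Spreads give only proportions and cannot replace these counts.

3. Co-stain for the helicase and score the negative fraction separately in zygotene and pachytene. A whole-testis blot cannot distinguish lost protein from lost cells.

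4. Calculate usable yield as target cells per tubule multiplied by their negative fraction. **Collect on the earliest day when most target cells are negative and counts are still near control values.** This choice matters most, because holding out for complete depletion can cost you the cells.

5. Look for selection. If pachytene counts and their negative fraction both fall while zygotene cells stay negative, suspect death or upstream arrest. Confirm depletion in every experimental mouse.

6. Work backward to when the protein disappeared. Pachytene lasts about a week, so late pachytene cells on day 2 left zygotene before dosing ended. If day 0 zygotene cells retain helicase and have normal RPA2 foci, you are probably testing maintenance of synapsis, as you intend.

Day 2 is a reasonable first guess, but the evidence for it is thin and may not transfer to your gene. Extend the pilot if counts hold while depletion keeps improving.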